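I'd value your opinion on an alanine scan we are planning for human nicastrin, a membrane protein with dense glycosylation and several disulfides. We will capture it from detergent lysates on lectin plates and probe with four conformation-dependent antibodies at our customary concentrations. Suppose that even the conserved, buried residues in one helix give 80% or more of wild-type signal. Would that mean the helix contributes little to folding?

It would show that those mutants bind antibodies after solubilization and capture. In another glycosylated, disulfide-rich membrane protein, hepatitis C E1E2, a region can look tolerant by this ELISA although many of its mutants look globally misfolded by flow cytometry and most impair function. The discrepancy is unexplained, and you would need to test whether nicastrin shares it.

First find each antibody's linear range on wild type. Then transfect about ten passing mutants in replicate, including those buried residues, with wild-type, mock, misfolded and expression controls. Use half of each sample for ELISA at customary and linear-range concentrations. Fix the rest in 4% paraformaldehyde, permeabilize with 0.1% saponin and stain for cytometry. Subtract mock, divide by wild type and flag possible global misfolding wherever all four antibodies fall below 50%.

Matching calls justify continuing with ELISA and spot-checks, naming the assay in your conclusion. If only diluted ELISA matches, switch to those dilutions. If the conflict survives, don't assume the cytometer is right. Retest the helix both ways, call discordant mutants format-dependent and leave its role open until you have stability or activity data.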